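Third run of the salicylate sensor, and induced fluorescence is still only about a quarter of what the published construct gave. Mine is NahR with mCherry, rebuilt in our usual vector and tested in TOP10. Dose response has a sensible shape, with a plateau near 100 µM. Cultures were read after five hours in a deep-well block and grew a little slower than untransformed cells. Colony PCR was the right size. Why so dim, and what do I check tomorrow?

My best bet is that much of your mCherry hasn't matured. It needs oxygen and matures slowly, and five hours in a poorly aerated deep-well block works against both. The sensible dose response suggests NahR is working, and slightly slower growth is normal with a plasmid.

Before chasing it, check what the fourfold gap compares. Arbitrary fluorescence units don't transfer between instruments, gains or fluorescent proteins. Unless you ran the published construct alongside yours or used a shared standard, there may be nothing wrong, and fold induction is the better comparison.

Start overnights today, then tomorrow do the following.

1. Induce at an OD of about 0.1 to 0.2 with zero and 200 µM salicylate, both in your usual block and as 10 mL in a well-shaken 100 mL flask. Include untransformed cells and, if available, a constitutive mCherry strain. Compare blank-subtracted fluorescence per OD in the same reading plate, at about 580 nm excitation and 615 nm emission.
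2. At five hours, read a sample, stop translation with chloramphenicol at 100 µg/mL (or another translation inhibitor if your vector is resistant), and shake it with plenty of air for two hours. A rise means immature protein, while a brighter flask points to aeration. For either, use no more than 500 µL per 2 mL well, a breathable seal and 800 to 1,000 rpm on a plate shaker, with a maturation step before reading.
3. Leave the remaining cultures overnight, since the published value may come from a longer induction.
4. Send the plasmid for whole-plasmid sequencing, because colony PCR misses point mutations, and compare its origin, RBS and nahR promoter with the original.

If it stays dim, the rebuild is the next suspect. Lower copy number or a changed RBS context can easily cost fourfold, so restore the published leader and RBS first, then the backbone. Try the published host if the gap persists. If your induced signal already clears background comfortably, though, I'd use the sensor as it is.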